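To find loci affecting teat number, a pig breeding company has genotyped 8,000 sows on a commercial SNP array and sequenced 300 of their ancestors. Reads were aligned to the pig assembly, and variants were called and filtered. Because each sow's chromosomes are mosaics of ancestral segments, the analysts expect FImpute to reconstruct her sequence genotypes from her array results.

Most people would load every passing variant. Yet ancestral segments are recognisable only through array markers. Where these are scarce and sequence variants abound, many different segments look identical, so accuracy drops and FImpute may abandon the entire chromosome.

For each 1-Mb window, therefore, first calculate A = array count/chromosome median and S = sequence count/chromosome median. Low A with high S signals risk, though no cutoff is validated. After an abort, strip the most extreme block from reference, targets and map, renumber, rerun and declare it untested. Where runs finish, treat such windows as doubtful until cross-validated.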